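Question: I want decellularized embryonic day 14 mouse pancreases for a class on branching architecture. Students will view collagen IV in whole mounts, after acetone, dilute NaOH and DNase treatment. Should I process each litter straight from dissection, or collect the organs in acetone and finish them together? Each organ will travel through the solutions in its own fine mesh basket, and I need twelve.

Best answer: Most people would fear losing such tiny organs during solution changes, but your baskets take care of that.

What decides it is that you are dissolving one component of an object and expecting the other to hold its form. If the remainder is flimsy, it needs reinforcing first, and an early storage step can take away your chance to do that.

Embryonic pancreatic matrix caves in when its cells go, probably because it is too immature to carry itself. Your students would see a compact lump with little branching to follow. The protective treatment belongs on intact cells, and acetone destroys their membranes.

So process each litter fresh, and begin with a light crosslink. Give the organs 5 minutes at room temperature, with agitation, in newly dissolved 5 mM EDC, a water-soluble carbodiimide, in 0.1 M MES, pH 4.7. Only then use acetone for 30 minutes, 10 mM NaOH until clear (about 8 minutes), and DNase for 30 minutes, rinsing well with ultrapure water after every treatment, including the EDC.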